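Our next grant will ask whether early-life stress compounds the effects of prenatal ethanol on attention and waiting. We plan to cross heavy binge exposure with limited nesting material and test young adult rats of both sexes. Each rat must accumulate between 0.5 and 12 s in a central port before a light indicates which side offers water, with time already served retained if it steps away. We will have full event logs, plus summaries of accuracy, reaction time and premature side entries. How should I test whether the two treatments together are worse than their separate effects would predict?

Settle the outcomes before fitting the interaction, because your summaries omit the behavior in which ethanol's effect on waiting appears. With a timer like yours, heavily exposed rats pull out and return before the cue more often than controls, by about a third to a half at holds beyond 4 s. Premature entries show no clear increase. This is known for one strain, so confirm it in yours.

1. Declare these returns, termed hold breaks, as a main outcome beside premature entries. Keep accuracy and reaction time for the attention question.
2. Drop post-error correction trials. In the remaining logs, find each pre-cue center exit followed by re-entry with no reward-port visit between them.
3. Calculate breaks per trial and entries per trial for every rat. Keep them separate, since the far more numerous breaks would swamp a combined score, and entries can expose a sex difference that breaks do not.
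4. Decide beforehand whether to pool holds or divide them at 4 s. Either is defensible. Treat extreme values identically in both measures.
5. Fit each outcome with ethanol, stress, their interaction and sex, plus a random effect of litter.
6. Estimate compounding on the per-trial scale as (ethanol with stress − stress alone) − (ethanol alone − untreated), with a confidence interval. A clearly positive value means the combination exceeds the sum of its parts. Stress could affect either measure, so report this contrast for both.
7. Before describing either measure as more sensitive, test the difference between their standardized group effects, again allowing for litter. One significant result beside one nonsignificant result is insufficient.

The logs cannot tell you whether a break is an abandoned impulsive response or simple fidgeting. Write the aim as a test of whether stress enlarges ethanol's effect on hold breaks and on premature entries, and commit to publishing both answers.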